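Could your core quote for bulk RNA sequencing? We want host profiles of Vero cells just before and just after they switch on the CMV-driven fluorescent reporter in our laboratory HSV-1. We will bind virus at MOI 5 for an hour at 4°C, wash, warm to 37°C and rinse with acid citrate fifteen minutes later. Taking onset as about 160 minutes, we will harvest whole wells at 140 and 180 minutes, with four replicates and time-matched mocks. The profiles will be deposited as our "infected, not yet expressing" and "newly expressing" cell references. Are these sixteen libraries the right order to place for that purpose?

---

These references are meant to describe two states of a cell, but each library will average a whole well at a clock time. The labels hold only if most cells switch on between 140 and 180 minutes.

At MOI 5, Poisson statistics leave under one percent of cells uninfected, provided the titre applies to these binding conditions, so bystanders are probably a minor problem. Cold binding and the citrate rinse confine entry to about fifteen minutes. Mocks handled identically should account for the cold and acid stress, and four replicates are reasonable.

But does synchronized entry give synchronized expression? Capsids still have to reach the nucleus and release their genomes, which must then begin transcription. Cells differ in the number of genomes received, in cell cycle stage and in how strongly they repress incoming DNA. I would expect onset to spread over an hour or more, possibly several, even if 160 minutes is the correct average. The early wells would then already contain expressing cells, while the late wells would contain many negatives alongside cells that switched on much earlier. Replicates would reproduce those mixtures closely, and mocks could not expose them. Even a clear rise in reporter reads would not say what fraction of cells had switched.

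I am fairly confident that these sixteen libraries would give a valid comparison of two times but misleading references for the two states, so I would hold the order. First image the reporter in individual cells under this exact protocol, to measure the spread of onset and confirm that negative cells later turn on. Then request a quote for negative and newly dim cells sorted from the same harvest, with similarly sorted mocks, which makes twelve libraries at four replicates. Those would represent cells before and just after detectable fluorescence, which lags reporter transcription.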